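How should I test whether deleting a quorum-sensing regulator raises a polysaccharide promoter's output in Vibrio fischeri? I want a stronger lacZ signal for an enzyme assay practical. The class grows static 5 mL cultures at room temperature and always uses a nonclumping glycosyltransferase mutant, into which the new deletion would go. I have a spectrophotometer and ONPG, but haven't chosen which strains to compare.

**Best answer:** An engineered host should make you ask whose behaviour you are measuring, because backgrounds can change a mutation's apparent effect. Virologists meet this when unnoticed variants in a stock produce a trait that gets credited to their edit. In your species, blocking matrix synthesis can give a regulator a twofold effect that nearly disappears in normal biofilms.

To be misled, though, you must carry the result from one background to another. Your class will use the very host you test, so any gain that depends on its matrix defect is still a gain.

Simply compare that host with its regulator-deleted derivative. Grow replicate cultures under classroom conditions, measure Miller units using OD600 as usual, and adopt the new strain if the increase is large enough to be useful.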